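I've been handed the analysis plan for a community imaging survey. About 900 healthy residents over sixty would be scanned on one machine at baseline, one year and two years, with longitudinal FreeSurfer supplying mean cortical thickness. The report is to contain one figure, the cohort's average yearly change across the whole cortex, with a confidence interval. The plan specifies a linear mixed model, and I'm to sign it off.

A hasty verdict that two years is too short would confuse the precision of a group average with the reliability of individual slopes.

Short follow-up causes trouble when the aim is to tell people apart by their change, for instance by ranking them or correlating their slopes with a trait. Reliability is then only about 0.25 over two years, mean thickness is scarcely better than a typical region, and I would push for six to eight years.

This report asks only for the cohort's average. Independent errors in people's slopes average out across participants, and whatever remains is reflected in the confidence interval. With complete visits, the standard error is the standard deviation of the fitted slopes divided by the square root of the sample size, so 900 people bring it to a thirtieth of that spread. Mean thickness is also exactly the quantity requested.

I'll approve the plan, fit the mixed model with time in years and participant random effects, and report the time coefficient with its 95% confidence interval.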